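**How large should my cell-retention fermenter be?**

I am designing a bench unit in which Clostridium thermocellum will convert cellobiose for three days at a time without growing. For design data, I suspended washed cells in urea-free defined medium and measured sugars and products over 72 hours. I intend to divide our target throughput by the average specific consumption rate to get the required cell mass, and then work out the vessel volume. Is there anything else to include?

**Best answer:** Your readings come from nitrogen-starved cells, whose fermentation stalls after about a day. Averaging over that idle time could oversize the vessel.

Repeat the run with urea present, no sodium sulfate and only 0.01 g/L cysteine. Sulfur should run out after roughly one doubling. From that plateau onward, calculate fermented cellobiose as moles consumed minus half the moles of glucose released. Size the unit from interval rates, since activity declines, especially at 55 °C, and operate it under the same limitation. This recipe is lightly tested, so verify that activity lasts three days.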